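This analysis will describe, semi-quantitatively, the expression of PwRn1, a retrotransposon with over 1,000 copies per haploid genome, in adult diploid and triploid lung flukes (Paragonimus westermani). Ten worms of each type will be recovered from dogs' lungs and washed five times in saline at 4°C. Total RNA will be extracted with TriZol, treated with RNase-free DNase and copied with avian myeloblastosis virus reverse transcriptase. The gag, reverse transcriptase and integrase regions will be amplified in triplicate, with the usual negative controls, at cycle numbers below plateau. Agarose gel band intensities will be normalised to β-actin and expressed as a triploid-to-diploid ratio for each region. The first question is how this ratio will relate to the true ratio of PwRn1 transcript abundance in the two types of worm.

I'll start with the RNA in the worm. Cold washes should slow turnover and remove most dog material, and TriZol then stops degradation. Some RNA stays behind in the interphase or inside shelled eggs, but I see little reason for extraction to favour PwRn1 over actin much more in one worm type.

What travels with the RNA? A little genomic DNA does, and with over 1,000 copies per haploid genome, it could pass for transcript. Since both worm types carry the element, that would probably pull the ratio towards one. As a rough estimate, if extraction leaves 1% of the DNA and DNase leaves 1% of that amplifiable, I have about 0.1 copies per haploid genome equivalent. That matters only if transcripts are extremely scarce or digestion fails. The usual negative controls for RT-PCR include omitting reverse transcriptase, which would reveal exactly this, so blank lanes at the same cycle number dispose of the worry.

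Next, some RNA never becomes cDNA, and divergent copies may escape the primers. These losses differ among gag, reverse transcriptase and integrase, but I am comparing each region with itself, so they should largely cancel. Below plateau, product still tracks input, and unsaturated bands track product.

Finally, I divide by actin. Could the extra chromosome set distort that? It adds both actin and PwRn1 genes, so a simple 1.5-fold rise in all transcripts per cell cancels, as it should for relative abundance. Actin's share of the RNA would have to differ substantially between adults of the same species to create a large false difference, and nothing here suggests that.

I expect the measured ratio to approximate the true triploid-to-diploid ratio of PwRn1 transcripts relative to β-actin, giving the right direction and rough size. With clean no-reverse-transcriptase lanes, differences of roughly twofold or more should be credible, while small ones will be beyond the gel's resolution.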